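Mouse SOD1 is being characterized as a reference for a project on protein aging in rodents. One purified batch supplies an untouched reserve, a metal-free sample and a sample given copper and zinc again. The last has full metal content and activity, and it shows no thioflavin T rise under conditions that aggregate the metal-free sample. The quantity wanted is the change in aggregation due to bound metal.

Each curve reflects everything that happened to its sample. Adding copper fills binding sites, but it can also catalyze oxidation of free cysteine. Schematically, observed difference = binding effect + modification effect. Oxidized protein can retain its metals and activity, so those measurements cannot set the second term to zero.

We therefore need a measurement that responds to modification. Maleimide-PEG attaches to free thiols, slowing the chain on a gel. Label all three samples in SDS and compare shifts. Because buried cysteines react incompletely, the reserve defines normal labeling.

We also need to separate binding from treatment. The reserve acquired its metals in cells, so assay the reloaded sample under conditions where the reserve aggregates. Stripping the reloaded sample removes metals but leaves irreversible modifications, so aggregation should return if binding was responsible.

It follows that preserved thiols plus reversible inhibition justify crediting the metals. Otherwise, use reserve versus metal-free protein and state the reserve's measured occupancy. Thiol loss alone does not prove that oxidation blocked aggregation, since reloading may also have supplied more copper.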